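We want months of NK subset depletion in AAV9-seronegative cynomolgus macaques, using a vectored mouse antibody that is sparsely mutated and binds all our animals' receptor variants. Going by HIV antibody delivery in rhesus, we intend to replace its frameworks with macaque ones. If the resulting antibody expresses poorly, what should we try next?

Receptor polymorphism is the usual worry in another species, but you have binding to every variant.

I'd question designing around a risk estimated on different molecules. Expectations inherit the traits of their source, and overshoot where the source was more extreme. In neuronal imaging, brightness norms from an older calcium indicator can make healthy animals carrying a faster one look impaired.

Your source antibodies are unusually mutated, which probably contributes to their immune clearance. You may be overrating your own risk and discarding a usable antibody.

Try the original variable domains. In rhesus, mouse domains can sustain about nine months of depletion without immunosuppression. That rests on one antibody in a few SIV-infected animals, and for cynomolgus it's only a suspicion. Pilot species-matched IgG1 with the half-life-extending LS substitutions, three miR-142 target sites, and AAV9 at 3 × 10^12 genome copies/kg over six intramuscular sites. If the result transfers, serum antibody should level off and targets stay absent, even after a small anti-drug response around week seven.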